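When does a measurement include more than its label says?

Counting viral RNAs of 21–23 nucleotides is supposed to measure the small interfering RNAs of antiviral defence. With the virus LCMV, however, fragments that probably come from mRNA ends are similar in length and get counted too.

Staining a native gel is supposed to measure the activity of EGFP-tagged SOD1 enzyme. In mouse cells, the host's SOD1 runs close enough to contribute. Both measurements rely on one sorting property that a bystander shares.

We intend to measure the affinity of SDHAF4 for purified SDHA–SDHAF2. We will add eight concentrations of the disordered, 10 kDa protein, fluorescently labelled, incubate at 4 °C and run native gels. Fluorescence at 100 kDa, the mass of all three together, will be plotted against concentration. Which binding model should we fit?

Any model assumes that the signal represents bound protein, so compare the parts first.

| Window | Intended species | Possible bystander |
|---|---|---|
| 21–23 nucleotides | Interfering RNA | Other viral fragments |
| Activity band | Tagged SOD1 | Host SOD1 |
| 100 kDa | Three-protein complex | SDHAF4 oligomer |

The last row has an added difficulty: the intended complex can run near 150 kDa. The curve might then describe only self-association, and subtracting the bystander would not recover an affinity.

This behaviour isn't reported everywhere, so test it before fitting. Run labelled SDHAF4 alone at all eight concentrations, and see whether any ladder collapses on an SDS gel. Include SDHA and SDHAF2 singly, plus cold, verified standards of both SDHA pairs and the ternary complex. Locate all three proteins along each lane. Fit only signal that matches the ternary standard, requires SDHA and tracks co-precipitation, allowing for SDHA–SDHAF4 at the same position.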